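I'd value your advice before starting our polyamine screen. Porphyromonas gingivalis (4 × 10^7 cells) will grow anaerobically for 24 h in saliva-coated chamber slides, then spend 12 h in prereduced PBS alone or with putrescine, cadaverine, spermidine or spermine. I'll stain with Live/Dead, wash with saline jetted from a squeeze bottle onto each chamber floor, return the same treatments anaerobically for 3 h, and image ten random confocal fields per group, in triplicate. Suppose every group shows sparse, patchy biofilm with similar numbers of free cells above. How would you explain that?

The squeeze bottle is what catches my eye. P. gingivalis biofilm is fragile, especially after 12 hours in PBS, and a jet aimed at the floor will strip patches away. Every group gets that wash, but sharing it doesn't help if it removes the very biofilm you want to compare. Loosened remnants could then supply similar numbers of free cells everywhere. So I'd blame handling first, and wouldn't conclude that the polyamines are inactive or that they all cause dispersal, since PBS looks the same. Exchange liquid slowly by pipette against the chamber wall, and image a control before and after washing to confirm that a biofilm formed and survived.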